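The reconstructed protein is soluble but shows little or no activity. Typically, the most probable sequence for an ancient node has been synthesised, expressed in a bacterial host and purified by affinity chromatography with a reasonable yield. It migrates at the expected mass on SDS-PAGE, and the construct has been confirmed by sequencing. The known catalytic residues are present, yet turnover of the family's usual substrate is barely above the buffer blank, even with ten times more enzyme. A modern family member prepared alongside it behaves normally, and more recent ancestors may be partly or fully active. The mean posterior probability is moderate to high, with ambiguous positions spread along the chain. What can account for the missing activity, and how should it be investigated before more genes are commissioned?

The likeliest explanation is that a few reconstruction errors have left the protein soluble but poorly folded or assembled. Even a mean posterior of 0.9 implies about 30 wrong residues in 300. I'd consider these causes in order:

1. Wrong residues disrupt packing, an interface or the pocket. Map sites with a runner-up probability above 0.2 onto a predicted structure, and mutate those that look damaging.
2. Alignment or tree errors have misplaced a loop or terminus, which residue posteriors won't reveal. Check for excess length, since homologous residues split across columns can add spurious ones to the ancestor. Realign with MAFFT L-INS-i and with PRANK guided by your tree, infer indels explicitly and try plausible alternative topologies.
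3. The ancestor needs different conditions or substrates. Screen related substrates, cofactors, pH 5 to 9 and 20 to 70 °C, using long incubations and matched blanks.
4. The tag interferes or a cofactor was lost. Cleave the tag, desalt and reconstitute.

Start with size exclusion and a thermal melt alongside the modern enzyme. Aggregation, the wrong oligomer or no cooperative transition favours the first two causes, while a well-folded protein justifies the assay screen. Check any weak activity against a catalytic knockout, since host enzymes can copurify.

If that fails, swap segments with the nearest active ancestor to locate the defect. Only then order a revised ancestor and a version carrying the plausible alternative residues. If both fold but remain inactive, the activity may have evolved after this node.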